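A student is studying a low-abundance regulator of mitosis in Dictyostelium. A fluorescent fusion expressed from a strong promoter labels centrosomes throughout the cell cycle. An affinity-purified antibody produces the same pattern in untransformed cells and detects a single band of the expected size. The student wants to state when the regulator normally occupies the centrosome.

Question 1. What can the student conclude so far?

Native timing remains unknown. Overexpression can make a transient protein seem permanent. Separately, the antibody might bind a permanent coiled-coil component concealed in the same band. Because both errors point the same way, agreement confirms neither, and minutes of residence could pass for hours. Cross-reaction is a plausible explanation with little direct support, so the student should stain null or depleted cells where feasible.

Question 2. Which experiment would establish the timing?

The student should film a knock-in. Flank codon-optimized mNeonGreen and a resistance cassette with the final 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Add no promoter to the fusion. Linearize, transform and verify replacement by genomic PCR. If fluorescence is weak, preserve native expression and use two mNeonGreens, flexibly linked and differently encoded to limit recombination.

Coexpress red tubulin. Keep log-phase cells in low-fluorescence medium overnight, then supply fresh medium containing 2 mg/mL ascorbic acid. On a spinning-disk microscope, acquire about ten slices, 0.3 µm apart, every 15 seconds. A random field usually provides a mitosis within a couple of hours, including its lead-up.

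Question 3. How should the movies be analyzed and checked?

Set zero at interphase microtubule breakdown. For each cell, record signal appearance and disappearance (t), anaphase spindle elongation (A) and cytokinesis (C). Since mitotic length varies, use t/A before anaphase and (t−A)/(C−A) afterward. Negative values precede mitosis. Give means, standard deviations and cell numbers.

Compare growth, development and mitotic duration with the parent. The proportion of positive unsynchronized cells should approximate the proportion of the cycle occupied. Prefer a healthy knock-in when methods conflict, but report "not detectable," because faint pools can be missed and tags can alter targeting. Arrival does not demonstrate activation.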